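A control that nudges the readout in the same direction as the treatment makes the treatment look weaker than it is.

In fruit flies, a toxin fragment that silences synapses is compared with a disabled copy to study nerve branching. The copy can itself shift branching a little, perhaps because it retains some activity, and so mask a subtle change.

In blood assays, a protein's ability to rupture red cells is scored against plain buffer. Buffer alone can rupture some, whereas added protein probably shields them. Subtracting this inflated background can wipe out a real signal.

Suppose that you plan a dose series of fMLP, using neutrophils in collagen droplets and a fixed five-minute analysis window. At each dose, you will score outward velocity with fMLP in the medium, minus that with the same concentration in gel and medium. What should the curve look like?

Expect it to run low wherever the matched droplets drift. Like the disabled copy and the buffer, they supply a zero that may contain signal. Equal additions do not guarantee a gradient-free gel: slight outward drift can occur, possibly through adsorption to collagen. Weakly effective doses could therefore appear inactive. Evidence is too limited for a fixed correction, so proceed as follows.

1. For every donor, include fMLP-free droplets and confirm that their outward velocity is near zero.
2. Subtract this baseline from the medium-only velocity at each dose.
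3. Put fMLP in the gel alone and check for inward movement, without expecting an equal magnitude.
4. Use the matched droplets to measure speed above baseline, and record their drift without subtracting it.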